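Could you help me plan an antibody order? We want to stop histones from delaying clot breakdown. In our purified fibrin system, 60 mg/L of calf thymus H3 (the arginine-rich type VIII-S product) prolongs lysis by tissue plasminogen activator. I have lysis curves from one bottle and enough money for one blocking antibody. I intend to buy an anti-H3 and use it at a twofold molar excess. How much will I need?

Hold the order until you know that H3 is the right target. Type VIII-S is likely to contain mainly H4 and H2 variants, with little H3. An excellent anti-H3 could therefore leave the delay untouched.

First, run your lysis assay with recombinant H3, H4, H2A and H2B separately, and use those responses to shortlist targets. Record your existing curves as 60 mg/L mixed core histones, with the lot number.

Next, have your bottle analyzed by tryptic LC-MS/MS, pooling variants into families and counting each shared peptide once. The expected makeup comes from a single laboratory, so your measurement takes priority. Confirm it by quantitative immunoblot against purified standards, since short H3 peptides are easily missed.

Finally, size the order from the target's measured mass fraction, f. Its concentration in µM is 60 × f divided by 15.3 for H3, 11.3 for H4, or about 14 for H2A or H2B. Double that for your planned excess. Assuming pure H3 would inflate the H3 concentration by a factor of 1/f.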